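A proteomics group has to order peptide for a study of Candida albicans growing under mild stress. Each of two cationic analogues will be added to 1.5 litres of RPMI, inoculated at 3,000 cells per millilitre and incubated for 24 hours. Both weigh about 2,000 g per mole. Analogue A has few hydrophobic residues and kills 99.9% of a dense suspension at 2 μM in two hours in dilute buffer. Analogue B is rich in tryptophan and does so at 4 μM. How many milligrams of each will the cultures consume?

Mass follows from dose, so derive the dose first.

Let K be the buffer killing concentration. It measures what is needed to kill many cells quickly while little salt screens the attraction between peptide and cell. Moving to RPMI multiplies the requirement by a salt penalty S. Using fewer cells, waiting longer and asking only for inhibition divides it by a relief factor R. As a rough model, the concentration that reduces metabolic activity by 90% is

IC90 ≈ K × S / R.

A blanket tenfold correction assumes that S/R is the same for both analogues, but S depends on the peptide. For a hydrophobic, tryptophan-rich one, S can be small enough for R to cancel it, giving IC90 ≈ K. For a less hydrophobic one, S/R can be around thirty. Taking one quarter to one half of IC90 gives doses of 0.25K to 0.5K and roughly 8K to 15K, respectively.

Now apply this to the order.

1. Provisionally class B as salt-tolerant and A as salt-sensitive. Check by testing killing in phosphate-buffered saline.
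2. Estimate the doses as 1 to 2 μM for B and 16 to 30 μM for A.
3. Use mass in mg = dose in μM × litres × molar mass / 1,000. This gives 3 to 6 mg of B and 48 to 90 mg of A, before allowing for counterions, pilots and losses.
4. Before the bulk order, measure each IC90 by XTT reduction over twofold dilutions from 0.4 to 100 μM under the final culture conditions. Recalculate using one quarter to one half of it, because the multipliers rest on sparse evidence.
5. Run a dilution plate beside the cultures, and harvest only after confirming substantial but reduced growth and mostly intact membranes.

The blanket correction would have called for 120 mg of B, at a dose likely to leave no proteome to analyse. These estimates do not cover dense cultures, biofilms or plasma.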